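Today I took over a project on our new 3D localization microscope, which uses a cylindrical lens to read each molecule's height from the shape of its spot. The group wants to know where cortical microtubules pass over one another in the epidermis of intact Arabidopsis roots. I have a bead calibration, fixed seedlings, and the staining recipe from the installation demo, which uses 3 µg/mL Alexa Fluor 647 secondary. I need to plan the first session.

The lens changes how I get height, but I am still fitting one emitter at a time through a cell wall. Inclined illumination will excite dye deeper in the root, and dense labeling will put several active dyes together. Astigmatic spots are larger, and two merged ones could pass for a single ellipse at the wrong height. The demo recipe could therefore give me a bright sample and a meaningless cloud.

That makes secondary concentration my first job. I will use 1 µg/mL primary throughout and split the roots among 0.02, 0.04, 0.1 and 0.4 µg/mL secondary. Each batch gets three hours at 37°C, followed by washing and postfixation. I will record 20,000-30,000 frames at about 20 Hz, just under the critical angle, with beads to track drift.

I will rank the batches by precision, including background noise in the estimate, and reject any whose filaments turn into dotted lines. My guess is that 0.04-0.1 µg/mL will win. Support for that range is thin and varies by lab, so I need to see it work on this instrument before interpreting any crossings.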